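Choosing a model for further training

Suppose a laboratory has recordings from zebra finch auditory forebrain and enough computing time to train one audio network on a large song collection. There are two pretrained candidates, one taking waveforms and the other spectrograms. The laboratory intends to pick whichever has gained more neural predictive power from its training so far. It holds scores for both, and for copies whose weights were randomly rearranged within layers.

These scores cannot yet rank the gains. Rearranging trained weights can erase stimulus information that an untrained network would retain, and the two candidates need not suffer equally. Evidence across architectures is sparse, so the loss must be measured for each.

Rebuild both networks from their default initializations with several seeds, retaining fixed preprocessing but no learned weights or normalization statistics. Validate each by fitting the same lagged regression to its own input. Its early layers should perform comparably, and a large deficit calls for a search for saturated or silent units. The gain is then the trained score minus the rebuilt score. Rebuilt minus rearranged shows how far the original control distorted it.

Even the corrected gain needs care. Expect it to be much larger for the waveform network, which probably earns credit for learning something like a spectrogram. Before committing the computing time, compare both trained scores with the best spectrogram regression, selected on validation data from options that include log-mel and a cochleagram. The network that gained more may still predict less well.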